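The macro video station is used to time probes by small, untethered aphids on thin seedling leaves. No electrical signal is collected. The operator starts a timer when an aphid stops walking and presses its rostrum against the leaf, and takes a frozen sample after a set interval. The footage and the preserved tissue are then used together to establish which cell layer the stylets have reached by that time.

1. Let the aphid settle on the upturned underside, then gently invert the leaf and film from below at an angle. The insect must hang beneath the blade, with the camera clear of spills.
2. At the chosen time, pour liquid nitrogen on the top face. This is the critical step because, with or without a tether, an aphid struck directly tends to be swept off with its stylets.
3. Add powdered dry ice immediately to prevent thawing.
4. Cut the leaf into 95% ethanol at −78.5 °C, so that solvent gradually replaces the ice. Allow at least two days there and one at −20 °C, then warm it slowly in a foam box.
5. Inspect every leaf by transmitted light, because stylets can remain after the body breaks away.
6. Freeze at least two to three times as many samples as you need, plus dissection spares, because half or more will probably lack stylets.
7. Log retention in your first batch. Our expectations come from practical experience with wired aphids on melon and may need adjusting for this station.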